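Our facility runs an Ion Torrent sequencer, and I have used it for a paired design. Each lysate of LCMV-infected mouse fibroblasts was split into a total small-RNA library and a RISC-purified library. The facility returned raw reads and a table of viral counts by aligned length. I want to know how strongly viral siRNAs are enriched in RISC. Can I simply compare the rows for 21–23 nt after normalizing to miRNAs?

Go back to the raw reads, because those rows can mix two populations. LCMV produces plentiful terminal RNAs with an untemplated 5′ G, apparently with little need for Dicer. Their lengths center on 20 nt and reach into your range on any sequencer. They also copurify with RISC, so their enrichment could masquerade as siRNA loading.

Remap both fractions to host and full-length viral references with soft clipping. Permit three clipped bases, measure the whole read and count multimappers once. Put reads that begin at a segment end with the extra G in their own column. Inspect both ends of L and S, look for a closing C in reverse alignments, and check whether the reference supplies the base. Leave the other end-derived reads in place, or you will lose likely siRNAs.

For each library, express the retained 21–23-nt reads per million miRNA reads, then divide purified by total. Repeat with the separate column included, since its influence is uncertain and it may contain some Dicer products. Claim only siRNA-sized candidates unless both strands peak around 22 nt.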